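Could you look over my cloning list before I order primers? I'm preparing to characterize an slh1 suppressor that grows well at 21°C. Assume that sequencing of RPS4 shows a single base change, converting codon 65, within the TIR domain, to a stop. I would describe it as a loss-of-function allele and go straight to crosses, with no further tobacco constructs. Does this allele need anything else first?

No, you can skip the primers. The TIR alleles that need an additional construct are amino acid substitutions. With those, a complete receptor is made, and it can look functional in tobacco. A38V and L101F both support death when full-length RPS4 is paired with RRS1, though neither allows death from the isolated TIR domain. That is why missense candidates are also tested in residues 1–250 before anyone dismisses them.

Your allele ends translation after 64 residues. It encodes neither a whole TIR domain nor a whole receptor, and the 1–250 construct would stop at the same place. Reading it as loss of function is sound.

Here is the plan:

1. Record the allele as an early nonsense mutation.
2. Cross the line to the rrs1-1 knockout and to the rrs1-1 rps4-21 double knockout.
3. Grow both F1 families at 21°C, and measure size and PR1 expression.
4. Assign suppression to RPS4 if the first family is stunted with high PR1 and the second remains suppressed.

Sow the parents now.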